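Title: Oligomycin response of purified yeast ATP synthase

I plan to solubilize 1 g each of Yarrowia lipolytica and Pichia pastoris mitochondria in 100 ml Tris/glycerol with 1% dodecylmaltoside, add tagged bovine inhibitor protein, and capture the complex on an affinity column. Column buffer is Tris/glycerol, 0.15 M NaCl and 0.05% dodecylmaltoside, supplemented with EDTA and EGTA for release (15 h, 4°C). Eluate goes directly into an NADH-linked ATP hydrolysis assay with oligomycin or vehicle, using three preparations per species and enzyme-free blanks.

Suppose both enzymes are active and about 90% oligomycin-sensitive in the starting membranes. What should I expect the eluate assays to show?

My assay reports ADP production through NADH oxidation, whether or not the catalytic head is coupled to the membrane rotor. Oligomycin binds the c-ring, so it stops hydrolysis only when that sector is intact and properly connected. A damaged complex could therefore give a healthy rate, and since the inhibitor protein captures the head, my column does not select for coupling.

That makes lipid loss my main concern. I am using a gram of dodecylmaltoside per gram of mitochondria, then washing and holding the complex for 15 hours in detergent without replacement phospholipid. Some tightly bound cardiolipin may survive, but much of the lipid supporting the rotor and subunit a will exchange away. This is probably enough to reduce sensitivity substantially, even with all subunits present. Enzyme-free blanks would not reveal it.

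Chelator carryover could also suppress the signal by taking magnesium from the ATPase and pyruvate kinase. With a small eluate volume and excess magnesium, that should be minor, and it would not create oligomycin-resistant activity.

Assuming I supply MgATP for inhibitor binding, I expect eluates that hydrolyze ATP but are inhibited well below 90%, possibly only weakly and to different extents in the two species. That would reflect purification damage rather than natural resistance. I would include phospholipids, including cardiolipin, at roughly 0.1 mg/ml in the wash and release buffers, and compare sensitivity in the membranes, the extract and eluates prepared with and without lipid.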